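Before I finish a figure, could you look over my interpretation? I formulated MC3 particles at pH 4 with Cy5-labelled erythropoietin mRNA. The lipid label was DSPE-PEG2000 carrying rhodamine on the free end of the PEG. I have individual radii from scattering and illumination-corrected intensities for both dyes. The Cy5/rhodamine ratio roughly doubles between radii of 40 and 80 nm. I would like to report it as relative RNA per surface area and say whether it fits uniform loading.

Your interpretation is appropriate. Trouble with rhodamine normalization arises when Rhod-DOPE is premixed into these particles, because that anionic phospholipid tends to scale with volume, probably after capture by cationic MC3 in the core. Your fluorophore is on a PEG-lipid, whose hydrophilic chain favours the surface, so you can treat it as an area label.

Calculate background-subtracted Cy5/rhodamine for each loaded particle, and report the fraction without RNA separately. Group the particles by scattering radius and plot the median ratio and its spread for each group. Label the axis as relative RNA per surface area, since absolute copy numbers would require a brightness calibration.

Then overlay a line proportional to radius. At constant loading density, RNA grows as r³ and the surface signal as r², so their ratio changes by r₂/r₁. Going from 40 to 80 nm predicts the doubling you see.

Include the usual fits of log intensity against log radius, expecting about 3 for Cy5 and 2 for rhodamine. Your caption can say that the trend is consistent with uniform loading per volume.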